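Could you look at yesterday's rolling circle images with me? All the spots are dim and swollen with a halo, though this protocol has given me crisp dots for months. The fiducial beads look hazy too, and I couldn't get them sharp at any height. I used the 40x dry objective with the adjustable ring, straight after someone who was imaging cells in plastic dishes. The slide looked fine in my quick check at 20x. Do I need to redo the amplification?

Probably not. The beads are hazy too, which points to the optics, and my bet is that the correction collar is still set for thick plastic. That causes spherical aberration, which refocusing can't remove.

Set the ring to 0.17 mm if you're imaging through a No. 1.5 coverslip. Then nudge it either way while watching one bead, refocusing each time, until the bead is smallest and brightest.

If the haze remains, check the front lens for oil or dried medium and clean it with lens tissue and lens cleaner. Also make sure the coverslip is clean and faces the objective. Failing that, try another 40x.

Keep the slide cold and dark, and retake the images, since yesterday's will undercount dim or neighbouring spots.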